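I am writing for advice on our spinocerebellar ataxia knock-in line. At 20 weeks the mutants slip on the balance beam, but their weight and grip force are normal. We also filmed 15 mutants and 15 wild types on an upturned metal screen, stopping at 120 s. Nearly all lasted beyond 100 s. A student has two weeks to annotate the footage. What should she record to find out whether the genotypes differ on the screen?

Give hindlimb releases their own column, and keep them out of any error total. She should mark one whenever the back paws leave the screen while the front paws stay on. Treat more as provisionally better: healthy climbers may do it around twenty times as often as ataxic mice, which seem unable to spare the support. A combined fault score could therefore point the wrong way.

The rest of the plan is as follows.

1. Code the videos to hide genotype.
2. Use a few coded clips to fix a minimum pause length, starting near 1 s. Ataxic pauses are brief, and requiring 3 s could lose many.
3. Count pauses and total their duration, taking more as worse.
4. Log forelimb releases, obvious missed grasps and slips that cause falls separately.
5. Report latency and the number reaching 120 s, remembering that times near the ceiling can conceal a deficit.

The supporting evidence is narrow, so run Spearman correlations against your beam slips within each genotype. Should frequent releasers slip more or fall early, revisit the favourable interpretation.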